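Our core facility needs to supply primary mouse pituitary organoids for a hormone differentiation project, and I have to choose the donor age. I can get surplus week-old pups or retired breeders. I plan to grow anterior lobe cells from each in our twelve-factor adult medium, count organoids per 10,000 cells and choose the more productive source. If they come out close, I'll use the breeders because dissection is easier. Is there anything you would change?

You could end up rejecting the better source, because that medium depresses pup yields toward adult levels. Put half of each suspension in it, and half in your supplemented serum-free base with just RSPO1, EGF, p38 inhibitor and cholera toxin at normal strength. Use at least three preparations per age and count before passage. Expect the pared-down version to give many times more pup organoids and roughly unchanged adult numbers. The evidence is still thin, so confirm both outcomes with your donors, then use the pared-down counts to make your choice.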